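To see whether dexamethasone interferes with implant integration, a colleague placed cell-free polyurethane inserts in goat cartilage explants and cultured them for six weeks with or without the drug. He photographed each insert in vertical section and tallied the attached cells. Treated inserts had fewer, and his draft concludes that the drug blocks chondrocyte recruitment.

That conclusion needs evidence from the cartilage itself. Its surface can break down in culture and apparently let chondrocytes escape, so a drug that preserved it could also lower the tally. He should revisit the same sections blind, rate the whole articular surface from 0 (smooth) to 3 (completely lost), and compare counts overall and at similar ratings. Smoother treated cartilage would suggest protection, and without overlapping ratings he cannot isolate recruitment. Evidence across laboratories is mixed and this check is unvalidated, so he should see whether erosion predicts counts in several goats.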